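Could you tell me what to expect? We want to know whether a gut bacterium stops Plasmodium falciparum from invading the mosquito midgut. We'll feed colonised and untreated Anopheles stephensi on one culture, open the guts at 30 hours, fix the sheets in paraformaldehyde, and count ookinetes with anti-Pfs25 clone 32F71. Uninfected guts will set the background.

Your count rests on a single binding site in chemically treated tissue. When such a site becomes unavailable, its carrier goes unseen. One antibody against huntingtin, for example, leaves the centres of protein clumps dark while another fills them, probably because the first site is less available inside.

Here the unseen material would be the ookinetes, so expect both groups to look empty, whatever the bacterium does. You could miss real protection or blame the feed. Clone 32F71 apparently doesn't recognise paraformaldehyde-fixed ookinetes, probably because fixation changes its epitope, and uninfected guts cannot warn you.

To locate invaders, collect blood-filled guts at 28–32 hours and stain complete series of 2 µm sections with Giemsa. Follow parasites between sections so that each is counted once. Save 32F71 for bloodmeal smears, air-dried and fixed for two minutes in ice-cold acetone, or for early oocysts on unfixed whole guts at 56–62 hours.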